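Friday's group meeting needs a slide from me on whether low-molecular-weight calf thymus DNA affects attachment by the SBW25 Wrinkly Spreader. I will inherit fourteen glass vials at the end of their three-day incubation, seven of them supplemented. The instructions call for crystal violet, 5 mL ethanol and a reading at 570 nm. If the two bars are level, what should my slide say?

Level bars would not justify "no effect." With small DNA in the medium, this strain's ring holds back more stain from ethanol, yet the extract reads much like a control's. Seven replicates cannot reveal dye that is still on the glass.

So I must save the drained vials. All fourteen get 5 mL of 10% v/v acetic acid for 1 hour, followed by another reading at 570 nm. I expect the supplemented ones to read higher. Because solvent affects absorbance, my slide will show separate ethanol and acid panels, each comparing DNA with control.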